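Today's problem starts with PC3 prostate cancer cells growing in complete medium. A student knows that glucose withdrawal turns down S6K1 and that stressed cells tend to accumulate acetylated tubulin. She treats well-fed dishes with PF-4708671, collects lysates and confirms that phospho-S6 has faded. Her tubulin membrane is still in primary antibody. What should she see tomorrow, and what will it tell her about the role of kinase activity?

Some of you will say more acetylation, as in stress. Others will say no change, since the protein is still present. She should actually expect less, with the decline deepening over dose and time.

To see why, first write four headings: abundance, activity, phosphorylation and location. Fill them in for each treatment. Stress that suppresses mTORC1 gives you inactive S6K1 with little phosphate on Thr389. The drug gives you inactive S6K1 with extra phosphate there, a form thought to favor the nucleus. Our working model says that the dephosphorylated, cytoplasmic form supports acetylation. Take that form away, and you might as well have removed the protein.

Second, set up several doses at about three hours and several times at about 10 µM. Give each a matched vehicle, and stress separate dishes.

Third, probe every lysate for phospho-Thr389, total S6K1, phospho-S6, total S6, acetylated tubulin and total α-tubulin. Phospho-S6 tells you whether inhibition worked. A darker Thr389 band is no sign of failure.

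Fourth, divide acetylated by total tubulin, then divide by the same ratio for vehicle. Your own series must supply the size of the drop, because there is no standard figure.

Fifth, check the directions. With drug, Thr389 phosphorylation should climb while phospho-S6 and acetylation sink. With stress, both phosphorylation signals should sink while acetylation climbs.

Sixth, deplete S6K1 and put it back, remembering that S6K2 can compensate.

Does a drop prove our model? No, it could equally reflect a need for catalysis or another drug target. You would have to treat S6K1-deficient cells, measure nuclear and cytoplasmic S6K1, and try rescue with kinase-dead, non-phosphorylatable and phosphomimetic variants. Those outcomes remain open. The need for S6K1 is better supported than the drug effect, so do not transfer this prediction to rapamycin, which lowers Thr389 phosphorylation, or to another S6K1 inhibitor before measuring that site.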